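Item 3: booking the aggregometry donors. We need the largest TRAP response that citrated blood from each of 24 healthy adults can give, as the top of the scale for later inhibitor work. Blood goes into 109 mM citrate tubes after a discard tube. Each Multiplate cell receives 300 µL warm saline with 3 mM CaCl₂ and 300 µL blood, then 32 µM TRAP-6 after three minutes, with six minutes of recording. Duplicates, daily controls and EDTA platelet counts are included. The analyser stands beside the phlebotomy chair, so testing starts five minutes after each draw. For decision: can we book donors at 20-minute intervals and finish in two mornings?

Three minutes of incubation and six of recording fit comfortably between donors, with duplicates run in parallel channels. The timing that deserves attention is the five minutes between the draw and the test.

Suppose all 24 donors give tidy curves with close duplicates. Would that show they were maximal? A response uniformly depressed by sample handling would look just as tidy. Platelet responsiveness in freshly drawn, anticoagulated blood takes time to settle, and Multiplate samples are normally rested for about 30 minutes at room temperature. Testing at five minutes risks lower and less stable readings. Duplicates would share that bias, daily controls would not reproduce it, and platelet counts would be normal.

If responses instead looked weak, what else could explain them? TRAP-6 at 32 µM is the standard strong stimulus, so underdosing is unlikely. The calcium in the diluent partly offsets the citrate, the discard tube limits activation from the puncture, and the EDTA count would identify a donor with few platelets. That leaves sample age as the avoidable explanation, and the three-minute incubation is too short to replace the rest.

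Does it matter if everyone is treated alike? It does here, because these values define the top of a scale. Later samples that stand longer, as they may during incubation with an inhibitor, could exceed the supposed maximum or make inhibition appear smaller than it is.

Must resting slow the bookings? Tubes can wait while the next donor is bled. Draws at 0, 20 and 40 minutes become tests at 30, 50 and 70 minutes, each finished before the next begins. With twelve donors, the last draw comes at three hours forty minutes and the last recording ends about four hours twenty minutes after the first draw.

Book the two mornings at 20-minute intervals, but rest each tube undisturbed at room temperature for a fixed 30 minutes before testing, and use the same draw-to-test interval in the inhibitor work.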